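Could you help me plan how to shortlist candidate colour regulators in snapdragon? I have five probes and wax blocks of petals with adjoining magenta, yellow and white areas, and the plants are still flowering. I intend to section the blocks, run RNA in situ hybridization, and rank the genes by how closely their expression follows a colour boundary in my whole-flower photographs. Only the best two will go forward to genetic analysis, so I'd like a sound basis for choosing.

Wax sections of snapdragon petals can still show magenta, yellow and unpigmented regions, even though the pigments are water-soluble. That colour can then disappear during dewaxing and in situ processing. The evidence for this sequence is sparse, but it matters for your ranking. A whole-flower photograph shows a curved surface, while a picture taken in wax shows the very cells you will probe.

1. Cut sections that cross the colour boundaries, so that every probe is applied to tissue spanning different regions.

2. Before dewaxing anything, put the slides under the microscope and photograph whatever colour you see. This is the step to protect in your schedule, because you cannot return to it once the colour has gone.

3. Name each image by block, slide and position of the section on the slide.

4. Dewax, hybridize and develop the signal by your normal protocol.

5. Find the photographed sections again, image their signal, and view each pair of pictures together. Use the earlier one as a guide to which regions were pigmented. If a section showed no colour in wax, use your flower photographs for its general context.

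6. If the ranking turns on an exact boundary, check that boundary first. Weakly coloured areas could have lost their pigment before sectioning, which would move the apparent edge. One check to try is to halve a flower along its midline, hand-section one half fresh, and process the other to wax sections by your own protocol. With the wax still on, compare where colour begins and ends at mirror-image positions. Include the faint areas, and allow for section thickness and shrinkage.

Then rank the five genes by how their signal corresponds to the pigmented regions, and take the best two forward.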